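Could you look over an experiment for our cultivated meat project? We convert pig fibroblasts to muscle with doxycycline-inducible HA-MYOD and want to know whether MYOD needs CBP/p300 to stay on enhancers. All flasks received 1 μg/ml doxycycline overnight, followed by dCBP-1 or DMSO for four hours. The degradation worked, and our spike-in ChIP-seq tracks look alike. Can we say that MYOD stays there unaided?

Most people would overlay those tracks and say yes. However, even brief CBP/p300 degradation can raise transgene expression, so extra MYOD could be covering for weaker binding. Spike-ins do not correct this.

Quantify nuclear HA-MYOD by immunoblot in both conditions on your exact schedule. If the levels differ, vary doxycycline in the dCBP-1 flasks until they match DMSO. Repeat the ChIP at those doses, confirming equal MYOD and CBP/p300 loss in that batch. If enhancer signal holds at matched abundance, CBP/p300 is largely dispensable over those four hours.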